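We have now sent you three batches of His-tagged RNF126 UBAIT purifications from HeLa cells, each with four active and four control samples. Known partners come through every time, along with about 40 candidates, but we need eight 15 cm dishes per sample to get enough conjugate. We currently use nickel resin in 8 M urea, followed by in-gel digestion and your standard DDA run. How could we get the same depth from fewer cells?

Our first choice would be to replace in-gel digestion with SP3 and move from DDA to DIA. Gel extraction loses peptides at low input, and DIA measures weak signals more consistently. Two to four dishes per sample is a reasonable target, though it needs testing.

Keep the urea purification, but use only about 20 to 30 µl of settled nickel resin, or magnetic beads, with 10 to 20 mM imidazole during binding and washing. Excess resin mostly collects background. Elute in about 50 µl with 250 to 300 mM imidazole into low-binding tubes and send us that frozen. Use fresh urea and don't heat it, to avoid carbamylation.

To find the minimum, make one active and one control lysate and split each into the equivalent of four, two and one dishes, ideally in duplicate. Choose the lowest input that retains your known partners and most of the 40 candidates at similar enrichment.

If that falls short, test 10 µM MG132 for four hours by blot, since RNF126 conjugates may be degraded. It can change which partners you catch, so treat the controls too. If it helps and your fused ubiquitin is wild type, try K48R in both trap and control, which may preserve conjugates by blocking degradative chains at that lysine. If nickel background is the limit instead, a His-biotin tag with streptavidin capture allows much harsher washing.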